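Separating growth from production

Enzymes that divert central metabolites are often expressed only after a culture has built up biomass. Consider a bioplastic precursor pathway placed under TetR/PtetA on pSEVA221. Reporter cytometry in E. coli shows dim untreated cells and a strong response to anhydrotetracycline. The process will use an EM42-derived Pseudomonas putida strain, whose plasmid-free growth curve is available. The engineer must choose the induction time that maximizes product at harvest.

The usual approach is to reuse the E. coli response with an allowance for extra leak, but this presumes that an off state survives the transfer. With this cassette, backbone and lineage, expect induction of about 1-fold. Expression can be nearly maximal from inoculation, and a low-copy vector does not prevent it. There would then be no production-free growth phase to optimize.

Establish that the switch exists before modeling it. Carry GFP in precisely the production cassette and backbone. Sample both species by cytometry at zero, one and two hours, with no inducer or 0.5 µM anhydrotetracycline. Subtract each host's empty-vector median from its reporter medians, then divide the induced value by the uninduced value.

If the peaks separate, titrate and use the P. putida response in the model. If they are bright and coincide, either model continuous production using the growth rate of the pathway-bearing strain, or change the regulator and retest.

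Support for this loss of control is limited, and experience varies between laboratories. Other Tet designs regulate in P. putida, some under the same name, so only your own construct can settle the matter.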